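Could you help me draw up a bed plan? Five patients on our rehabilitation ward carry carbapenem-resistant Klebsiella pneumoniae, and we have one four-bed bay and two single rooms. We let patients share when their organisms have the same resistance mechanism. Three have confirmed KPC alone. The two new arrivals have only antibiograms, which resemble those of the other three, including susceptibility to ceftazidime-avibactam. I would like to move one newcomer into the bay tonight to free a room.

Moving that patient tonight could put an NDM carrier among your KPC patients. Some isolates with a working metallo-β-lactamase test susceptible to ceftazidime-avibactam, apparently because standard media are short of zinc, and microdilution can repeat the error. Depending on the collection, anywhere from none to about a quarter of carriers look susceptible, with NDM-positive Klebsiella at the upper end. No species can be cleared this way.

1. Keep both newcomers in the single rooms for now.
2. Request lateral flow testing or PCR on their isolates for NDM, VIM, IMP, KPC and OXA-48-like enzymes. This can usually be done the same day.
3. Move a patient into the bay only if the result is KPC alone.
4. Keep anyone with NDM, VIM or IMP separate, and tell their doctors not to rely on the susceptible result.
5. Have the laboratory follow up such a result with the EDTA-modified carbapenem inactivation method before attributing it to zinc. The gene might be broken, which sequencing can show. Maintain separation while that is resolved.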